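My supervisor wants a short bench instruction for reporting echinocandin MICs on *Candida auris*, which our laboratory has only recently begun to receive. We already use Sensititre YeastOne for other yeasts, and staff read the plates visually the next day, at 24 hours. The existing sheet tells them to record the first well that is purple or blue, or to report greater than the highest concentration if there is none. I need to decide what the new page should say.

The page needs an exception for caspofungin. Susceptible *C. auris* can make that whole row pink, because the dye detects metabolism even when growth is curbed. Staff who see this should ignore color, inspect the well bottoms, and record the lowest concentration that cuts growth by about 50% against the control. They must also read anidulafungin and micafungin, by color, and suspect an *FKS1* mutation if either exceeds 0.25 mg/L. Evidence for these off-label rules is slim, so I will try them on sequenced isolates before issuing the page.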